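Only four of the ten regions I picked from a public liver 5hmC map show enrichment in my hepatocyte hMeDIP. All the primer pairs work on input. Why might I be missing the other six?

My best bet is that those six regions carry less 5hmC in your cells than in the mapped liver, or too little for hMeDIP to capture. Four positives suggest the IP works, provided they are clearly above IgG and a negative region. I'd consider these causes in order.

1. Your cells may differ from the reference. Primary hepatocytes lose 5hmC in culture, and lines such as HepG2 have far less than liver. Whole liver also includes other cell types, and age and sex matter. Use freshly isolated cells if possible, and choose gene bodies or enhancers of genes they strongly express.

2. The regions may have too few modified CpGs. Antibodies favour dense 5hmC, whereas chemical capture and base-resolution methods also detect sparse sites. Compare CpG density and map signal between your successes and failures, and favour broad, strong peaks found in a second dataset.

3. The amplicons may miss the peaks. Working on input only shows that the primers amplify. Check the genome build, then move any misplaced amplicons to within about 100 bp of the summit.

4. The IP may be recovering only the strongest targets. Check that fragments are around 200 to 500 bp, and titrate the antibody against about 1 µg of DNA. Unless your kit specifies otherwise, denature at 95°C for ten minutes, chill on ice and incubate with antibody overnight at 4°C.

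Start by viewing all ten amplicons over the public track, which costs nothing. Then run liver tissue DNA beside your hepatocyte DNA, with 5hmC and unmodified spike-ins, and compare percent input. If the six appear only in liver, the difference is probably biological. If they fail in both despite good spike recovery, suspect region choice or sensitivity.

For regions you really need, fall back on glucosylation followed by MspI digestion and qPCR, provided the amplicon contains an MspI site. Otherwise, use targeted oxidative bisulfite sequencing, since ordinary bisulfite cannot separate 5hmC from 5mC.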